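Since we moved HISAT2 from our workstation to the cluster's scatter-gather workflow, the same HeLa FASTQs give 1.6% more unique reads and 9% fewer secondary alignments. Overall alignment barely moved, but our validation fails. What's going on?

The likeliest cause is the splitting itself, which fits both the direction and size of your shifts. By default, HISAT2 remembers splice sites found in earlier reads and uses them to align later ones. Each chunk learns only its own junctions and probably misses some alternative placements, so otherwise multimapped reads look unique while overall alignment barely changes. Don't read that as better accuracy, since a read matching both a spliced gene and its processed pseudogene may now map only to the pseudogene.

To test this, run one sample whole and scattered on the cluster, each with and without --no-temp-splicesite. Compare unique reads and secondary alignments, and match unique reads by name and mate to see whether they moved. If the flag closes the gap, keep it on both systems, supply the same annotated junctions through --known-splicesite-infile, and regenerate your validation baseline. If you need novel junctions, collect them first with --novel-splicesite-outfile and give every chunk the same merged list.

If the whole run with your original settings already differs from the workstation, compare versions, indexes and options, especially -k, starting with the BAM @PG lines. If only scattered runs differ even with the flag, check the gather step for filtering or miscombined statistics, and recount both BAMs with the same command.

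Should the old baseline have to stand, scatter by sample instead. Allow a small tolerance, because thread count can also affect junction reuse. If you must split with default settings, use a few multithreaded HISAT2 processes and keep chunking consistent across samples, though some shift will remain.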